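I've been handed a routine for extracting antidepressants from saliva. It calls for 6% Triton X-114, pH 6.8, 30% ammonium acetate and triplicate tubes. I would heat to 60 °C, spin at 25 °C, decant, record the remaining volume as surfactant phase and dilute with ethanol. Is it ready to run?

That recorded volume gets its name without any check of its contents. Totals like that overstate their namesake whenever something else is included. In gland RNA sequencing, unexplained piles of reads in a transcript's noncoding tail can make a rare peptide look plentiful. Here the padding would be salt solution, so I'd report too much extract and too little enrichment, in all three tubes alike.

I want a pilot first. Plasma at 20–30% ammonium acetate can give aqueous, surfactant and aqueous layers, of which decanting clears just the top. I don't know that saliva does, so I'll look before pouring. If liquid lies under the viscous band, I'll add a step after decanting: slowly withdraw it from the bottom by microsyringe, before any volume reading or ethanol.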